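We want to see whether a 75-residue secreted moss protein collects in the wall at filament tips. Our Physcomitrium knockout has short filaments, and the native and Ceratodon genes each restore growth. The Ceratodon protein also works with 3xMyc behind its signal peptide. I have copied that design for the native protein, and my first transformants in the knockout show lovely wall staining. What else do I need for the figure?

Wall staining arises when a signal peptide sends the epitope through secretion, which can happen even if the attached protein is inactive. Your two proteins share a function, yet 3xMyc could spare one and completely disable the other.

Measure filament length in several new lines against wild type, knockout and untagged complement. Meanwhile, build versions with a shorter tag and another insertion site. If no native fusion restores growth, present the working Ceratodon fusion as a surrogate. Confirm the location by blotting wall fractions for untagged native protein, including compartment markers and a leakage control.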